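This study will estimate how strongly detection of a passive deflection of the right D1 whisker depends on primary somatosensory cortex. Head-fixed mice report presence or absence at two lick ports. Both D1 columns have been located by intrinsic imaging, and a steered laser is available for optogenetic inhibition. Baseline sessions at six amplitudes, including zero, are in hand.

**Conditions.** Every amplitude will be crossed with contralateral, ipsilateral and bilateral inhibition (provisionally 12% of trials each), off-brain light (10%) and no laser (54%). Light per site will be matched and suppression verified by recording.

**Rationale.** Contralateral inhibition can bias mice toward "absent" and ipsilateral inhibition toward "present". Contrasting hemispheres would sum these biases, and contrasting contralateral with no-laser trials would retain one.

**Model.** For each mouse and condition, we will fit P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))), where b0 is bias and b1 is sensitivity. We will also report false alarms and d′. Threshold mixes both parameters and will be secondary.

**Prerequisite.** Because evidence across laboratories is inconsistent, we will test whether b0 and false alarms shift oppositely under unilateral inhibition and return to no-laser values bilaterally.

**Primary outcome.** Given cancellation, the sensory contribution will be the bilateral reduction in b1 from no-laser trials, with an interval across mice. Otherwise, we will report it as unresolved. Sample size will assume an effect much smaller than the contralateral deficit.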